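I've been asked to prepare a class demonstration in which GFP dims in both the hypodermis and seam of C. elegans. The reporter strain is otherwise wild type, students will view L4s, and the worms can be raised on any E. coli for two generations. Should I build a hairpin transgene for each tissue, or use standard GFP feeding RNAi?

Feeding relies on a signal travelling to its targets, and travel can't always be assumed. A hairpin made in the hypodermis, apparently under dpy-7syn1, can silence GFP there and leave the seam bright, for unknown reasons. Labs report differing amounts of spread, so that design calls for checking reporters in both tissues.

But that concerns RNA supplied by a transgene in one tissue. I'm free to supply it in the food, an established route to both hypodermis and seam. Losing GFP won't cause arrest or sterility either, so transgenes would gain me nothing.

I'll feed as usual. L4 parents will go onto IPTG plates seeded with HT115 carrying the GFP clone, with empty vector alongside, and the students can compare the progeny at matched exposures.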